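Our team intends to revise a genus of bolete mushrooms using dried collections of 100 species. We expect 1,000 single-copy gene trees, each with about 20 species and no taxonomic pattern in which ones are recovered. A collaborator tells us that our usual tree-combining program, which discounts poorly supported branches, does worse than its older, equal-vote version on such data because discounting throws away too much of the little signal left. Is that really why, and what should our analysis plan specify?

**Rationale.** The collaborator's explanation is only a possibility. The effect itself occurs in simulations, where hybrid weighted ASTRAL wins against unweighted ASTRAL-III at 20–60% random missingness and narrowly loses at 80%. However, the programs search differently as well as weighting differently, and adding weights to ASTRID does no such harm at that level. We will describe the cause as unknown.

**Inference.** Our expected missingness is 80% and scattered, so the procedure is the same whatever the explanation. Asteroid and unweighted ASTER will be run together with ASTRAL-III, whose own accuracy can deteriorate on the most incomplete datasets. All three will receive gene trees that have not been through IQ-TREE annotation, which can create false branches by resolving polytomies.

**Decision rule.** Identical topologies will be accepted as the result. Any disagreement will trigger a second ASTRAL-III run with Asteroid's splits added to its search, and that run will supersede the first if the quartet score improves. We will list outstanding conflicts as uncertain and base name changes on the clades common to all three methods.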